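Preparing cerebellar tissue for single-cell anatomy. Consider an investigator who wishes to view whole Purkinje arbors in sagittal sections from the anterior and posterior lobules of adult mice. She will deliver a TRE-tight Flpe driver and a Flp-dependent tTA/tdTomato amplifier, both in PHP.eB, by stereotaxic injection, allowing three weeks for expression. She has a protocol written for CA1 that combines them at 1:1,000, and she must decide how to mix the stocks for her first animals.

The customary approach is to carry one high driver dilution from region to region, which wrongly assumes that a ratio gives the same density everywhere. CA1 is sparsely labelled at 1:10,000–1:1,000, but Purkinje cells reach a similar density near 1:30, with 30–300 times more driver. If the gap comes from differences in TRE leakiness, it is a property of the cells; if it comes from viral spread and uptake, it is a matter of delivery. The dose can be chosen by counting in either case.

Prepare 1:30 first, for example from 3 µl of undiluted amplifier, 1 µl of tenfold-diluted driver and 1 µl of twofold-diluted constitutive green marker. This assumes driver and amplifier stocks of 1.85 × 10^13 and 1.33 × 10^13 vg/ml, so correct for other titres. Make 1:300 and 1:3,000 by diluting only the driver further, and inject 250 nl of each mixture in separate animals.

At three weeks, divide red Purkinje cells by green ones and inspect the overlap, allowing for a denser injection centre. The investigator should adopt the ratio at which whole arbors can be told apart.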